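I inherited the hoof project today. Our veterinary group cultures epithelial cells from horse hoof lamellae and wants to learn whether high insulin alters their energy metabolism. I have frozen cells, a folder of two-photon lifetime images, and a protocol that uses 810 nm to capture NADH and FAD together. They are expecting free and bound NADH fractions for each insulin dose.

I need to move NADH excitation to 720–750 nm before anything else, keeping detection at 450–470 nm. Hoof epithelium is rich in keratin, which intrudes strongly from roughly 780 nm. Its 1.5 ns decay would hide inside my “bound” component without spoiling the fit, and I can't reliably mask it away. FAD will need its own pass, perhaps at 900 nm with emission above 510 nm, though that needs validating.

I don't know how well this carries over to horses, so I'll run a 725–810 nm series on NADH, keratin, both mixed, the hoof cells and equine fibroblasts. Lengthening toward 1.5 ns in hoof cells but not fibroblasts would implicate keratin. I'll settle below its onset.

From biexponential fits that include the instrument response, I'll give them distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with the fractions marked apparent.

Insulin might change keratin abundance too, so every dose gets an immunoblot. I'll also try keratin 14 and non-targeting siRNAs. That could expose leftover interference, but it won't tell me how much to subtract.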